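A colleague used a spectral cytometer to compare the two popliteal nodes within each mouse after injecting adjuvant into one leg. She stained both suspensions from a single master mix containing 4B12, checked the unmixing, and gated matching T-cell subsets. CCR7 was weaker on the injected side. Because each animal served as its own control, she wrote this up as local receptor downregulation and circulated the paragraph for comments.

The two nodes may contain very different amounts of CCL19, despite sharing a mouse. Receptor-bound CCL19 hinders 4B12, and neither pairing nor unmixing corrects that. She should repeat with cold cells from each node, staining one portion after mock treatment and another after 15–60 seconds in ice-cold 0.2 M acetic acid and 0.5 M NaCl, immediate neutralization and two washes. Should the injected side rebound to equal the stripped opposite side, hidden receptor is the better explanation. Since not everyone observes this interference, she should also check that CCL19 loading on ice lowers staining and that her wash safely restores it.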